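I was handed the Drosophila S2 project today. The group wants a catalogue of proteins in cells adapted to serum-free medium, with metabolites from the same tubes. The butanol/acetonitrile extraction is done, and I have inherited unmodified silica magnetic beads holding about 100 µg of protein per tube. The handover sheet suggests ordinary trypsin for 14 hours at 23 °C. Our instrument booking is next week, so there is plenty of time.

Having time is no reason for me to digest overnight. This protein is aggregated on silica, where a cool digest may leave much of it unreached. A short, hot digest with heat-stable rapid trypsin could lengthen the catalogue by about a quarter.

I will suspend each tube's beads in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide, add 10 µg of rapid trypsin, and shake at 60 °C and 1,000 rpm for 40 minutes. Then I will draw off the liquid, add 50 µL of 2.5% trifluoroacetic acid, and desalt it.

I cannot be sure the gain carries over to fly cells, so I need about four equal-input replicates of each protocol first. I am fixing my criteria now: proteins, peptides, sequence coverage and replicate agreement. If the overnight tubes win on missed cleavages, I must not be swayed. Protein that never leaves the beads never enters that statistic, so it can reward the digest with the shortest catalogue.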